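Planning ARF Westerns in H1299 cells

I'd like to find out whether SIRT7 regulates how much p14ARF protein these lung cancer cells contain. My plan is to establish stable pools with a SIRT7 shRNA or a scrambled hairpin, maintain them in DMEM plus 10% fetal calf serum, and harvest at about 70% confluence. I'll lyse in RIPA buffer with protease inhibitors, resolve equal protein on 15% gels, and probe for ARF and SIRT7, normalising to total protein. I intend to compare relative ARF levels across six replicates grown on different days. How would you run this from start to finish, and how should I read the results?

H1299 cells suit this question because they lack p53 and make readily detectable p14ARF, so you have room to see a change either way.

One concern is that the hairpin could alter ARF by silencing something else, which neither the scrambled control nor repeat harvests would reveal. To mislead you, it would have to repress an ARF regulator enough to move the protein appreciably. That can happen, but most seed-mediated effects are modest, and SIRT7 shares the nucleolus with ARF. With strong knockdown and healthy cells, SIRT7 loss is the likelier explanation for a clear change, so this calls for ordinary confirmation of a positive result.

The other concern is that nucleolar ARF could remain in the RIPA pellet, making redistribution look like a change in amount. Sonicating before you clear the lysate should keep that loss small.

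I'd go ahead with your plan. Transduce both pools in parallel at similar low multiplicity, select until untransduced cells have died, and use early passages. Harvest each pair at 70% confluence, lyse on ice, sonicate, and measure protein by BCA. Run about 20–30 μg per lane with pairs side by side, transfer to 0.2 μm PVDF without overtransferring, and image total protein. Probe for ARF near 14 kDa and SIRT7 near 45 kDa, keeping signals in the linear range and aiming for at least 70% knockdown. Calculate each day's normalised knockdown-to-control ratio, and report the geometric mean and confidence interval across the six days. A consistent rise indicates that SIRT7 holds ARF down, a fall indicates that it sustains ARF, and a tight interval around one argues against much effect at that level of depletion. Confirm a change with a second hairpin or resistant SIRT7 rescue, then use qPCR and a cycloheximide chase to separate transcript effects from protein stability.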